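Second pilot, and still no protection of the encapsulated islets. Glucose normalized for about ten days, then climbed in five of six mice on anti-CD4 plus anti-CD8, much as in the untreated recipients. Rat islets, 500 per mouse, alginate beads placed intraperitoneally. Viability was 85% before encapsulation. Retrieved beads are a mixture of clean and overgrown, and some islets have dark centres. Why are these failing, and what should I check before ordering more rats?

My best bet is hypoxia, compounded by macrophage overgrowth. Dark centres suggest central necrosis, and similar failure with and without antibodies argues against T cells being the main driver, provided depletion worked.

Start by sectioning the retrieved beads for H&E, insulin and F4/80, scoring clean and overgrown beads separately.

- Necrotic cores in clean beads, especially in large islets, point to oxygen supply. Favour islets under about 150 microns, load one or two per bead, and culture overnight so you can discard damaged ones.
- Death mainly in overgrown beads points to the host response. Implant empty beads for two weeks. If they overgrow, switch to ultrapure, low endotoxin alginate and omit any polylysine coat. If they stay clean, suspect protruding islets or shed antigen, and lower the loading density.
- T cell depletion may be incomplete. Check blood and peritoneal lavage around days 7 to 10, using CD3 and noncompeting antibody clones. If T cells persist, adjust dosing or try costimulation blockade.
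- The functional dose may be marginal, since 85% viability predates encapsulation. On the next isolation, count islet equivalents and check viability and glucose-stimulated insulin secretion afterwards.

The histology, empty beads and depletion check need no new rats. If they are inconclusive, transplant one preparation into diabetic immunodeficient mice, encapsulated intraperitoneally versus free under the kidney capsule. Failure of only the beads implicates the capsule or site.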